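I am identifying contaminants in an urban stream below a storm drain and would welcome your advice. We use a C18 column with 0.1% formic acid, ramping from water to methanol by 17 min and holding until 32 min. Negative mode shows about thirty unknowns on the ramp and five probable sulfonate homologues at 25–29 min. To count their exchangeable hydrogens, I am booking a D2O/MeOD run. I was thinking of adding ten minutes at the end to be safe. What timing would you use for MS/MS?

Keeping the old windows and adding time at the end is the usual precaution, but it guards the wrong side. Long-tailed surfactants that normally emerge in the methanol hold can appear up to about 10 min earlier in D2O/MeOD, as a cluster of sharpened peaks near the ramp's end.

1. Schedule all five homologues, and any other late peaks, from 15 to about 31 min. Use that range for pairing too. Try 17–20 min first, while allowing for compounds that remain in place.
2. Begin with ±0.4 min for the ramp unknowns.
3. Build an inclusion list with about 1 m/z isolation, adding (n−1) × 1.00628 to each normal anion for n exchangeable hydrogens. A sulfonic acid with only its acidic hydrogen to exchange shows no mass change.
4. Measure standards, including late sulfonates, in both eluents before tightening either set of windows. The behaviour is known from only one column type, so verify its direction and size.
5. Confirm identities through accurate mass, matching fragments and the series moving consistently.

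Consider a longer run only after searching the earlier full-scan data.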